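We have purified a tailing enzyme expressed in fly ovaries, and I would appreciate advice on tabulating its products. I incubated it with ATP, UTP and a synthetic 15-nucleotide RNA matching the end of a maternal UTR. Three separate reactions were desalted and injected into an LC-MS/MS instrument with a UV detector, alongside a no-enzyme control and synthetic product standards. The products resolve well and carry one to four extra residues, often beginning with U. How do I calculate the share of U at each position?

Your products went from the reaction into the instrument without being ligated or copied. That matters because the known worry about excess U at the start of tails concerns adapter ligation followed by gene-specific PCR and sequencing. Data of that kind need independently prepared libraries before interpretation. You measured the RNA molecules themselves, so go ahead with the usual tabulation.

1. Confirm the mass of the starting RNA in the no-enzyme control. This fixes where the tail begins and identifies synthesis impurities that should be left out of the product totals.

2. Subtract that mass from each product's neutral mass. Each added U contributes 306.025 Da and each added A contributes 329.053 Da, using monoisotopic values. The difference gives the composition of the tail.

3. Read the order of residues from the fragment ion ladders, since intact mass cannot distinguish tails with the same bases in different orders. Check the assignments against the retention times and spectra of your standards.

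4. Integrate the UV peaks and convert them to molar amounts, using the standards or each product's extinction coefficient at 260 nm. Longer products absorb more per molecule, so raw areas would give them too much weight.

5. For each position, add up the amounts of all products with U there. Divide by the total amount of products whose tails reach that position. Unextended RNA stays out of every denominator, and a two-residue tail counts only toward positions one and two.

6. Do this separately for the three reactions, then report the mean and spread, together with the fraction of substrate extended.

You can read the resulting table at face value. A product with U next to the substrate and A beyond it received them in that order. State the ATP and UTP concentrations and the incubation time, because the proportions describe the enzyme under those conditions.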